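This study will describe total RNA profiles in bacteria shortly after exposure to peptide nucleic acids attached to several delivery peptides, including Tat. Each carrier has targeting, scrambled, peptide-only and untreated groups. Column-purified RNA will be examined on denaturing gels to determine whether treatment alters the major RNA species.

Extraction will be qualified on cells exposed to each intact conjugate before any profile is interpreted. No group may stand in for another, because hot formamide can substantially shift 23S and 16S after Tat-PNA while sparing free Tat and other conjugate groups. Columns do not remove the effect. Mild lysozyme lysis will be the default, with alignment to untreated rRNA as the acceptance criterion. Since supporting evidence is narrow, any mismatch will prompt parallel lysis of one culture by both methods on identical columns. Lysis-dependent shifts that also affect scrambled controls will be classified as artifacts.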